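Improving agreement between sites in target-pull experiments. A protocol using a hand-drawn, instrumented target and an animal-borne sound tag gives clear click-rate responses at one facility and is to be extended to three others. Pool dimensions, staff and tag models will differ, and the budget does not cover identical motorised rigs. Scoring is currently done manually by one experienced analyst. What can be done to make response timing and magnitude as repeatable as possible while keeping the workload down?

The biggest gain will come from scoring every site with one script, timed from the tag's echogram at the apex of the V where target range starts rising. Keep the target's accelerometer for pull strength. It registers line tightening and rotation that barely change a sphere's echo, so its onset can be early by as much as the latency itself, and differently on each rig. Hand pulls are fine if you record how they vary.

- Send out identical spheres, loggers and thin, low-stretch line of fixed length, with a stop to set pull distance. Have staff practise without animals until ten successive pulls fall within about 20% of a reference speed that outruns the animals.
- Mark a common trigger range and pull direction, and randomly mix in stationary and sham trials.
- Tap tag and logger together at both ends of each session to correct offset and drift.
- Use inter-click interval as the main measure, since it transfers between tags much better than amplitude. Standardise tag placement and filtering, and check that each model captures target echoes and the weakest buzz clicks without counting wall echoes.
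- Define response onset as a sustained departure from each animal's control range, and magnitude as proportional change in a fixed window. Tune the script on your existing scored trials, then freeze it.

Your analyst need only review flagged trials and a random 10%, blind to condition. For rounded turns or responses at or before zero, also report latency from the first slope change. Include pull speed, range and animal in the model, remembering that site and animal are hard to separate with few subjects. Have each facility submit one pilot session before collecting in earnest, checking that the echo barely changes during the accelerometer's lead. If one can't pull consistently, a bungee with a release pin is a cheap fix.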